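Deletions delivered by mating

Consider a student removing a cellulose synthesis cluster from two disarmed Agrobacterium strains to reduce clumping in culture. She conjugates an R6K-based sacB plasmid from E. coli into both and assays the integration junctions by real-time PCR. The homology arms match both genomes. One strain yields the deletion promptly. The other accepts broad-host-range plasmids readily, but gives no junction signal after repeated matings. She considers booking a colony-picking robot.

A robot cannot find an absent crossover. R6K donors must integrate or vanish, however they are delivered, and some strains yield no integrants. A replicating pVS1 donor should allow recombination more time.

She should place resistance and GFP, bracketed by FRT sites, between the arms, and sacB and a red chromoprotein outside them. After overnight growth without selection, she plates on sucrose plus the cassette's antibiotic. Green colonies lacking red are candidate replacements. Because the approach has little track record, PCR from beyond both arms must confirm them before Flp excises the cassette, leaving a scar.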